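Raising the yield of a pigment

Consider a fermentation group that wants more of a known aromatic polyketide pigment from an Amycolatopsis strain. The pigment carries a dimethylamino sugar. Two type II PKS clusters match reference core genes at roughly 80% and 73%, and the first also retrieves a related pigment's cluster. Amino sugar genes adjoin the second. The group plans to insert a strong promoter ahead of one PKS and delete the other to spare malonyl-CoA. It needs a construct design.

First locate the complete sugar pathway and its glycosyltransferase, using tblastn with characterized enzymes. If only the second cluster combines these with a complete minimal PKS, provisionally credit it with the entire pigment and make it the promoter target. Core similarity chiefly traces ancestry, so a producer can rank lower throughout and retrieve no related pigment. Retaining the first cluster as the supposed backbone supplier could mean deleting the real one. Because reports on this approach are mixed, confirm the assignment by ketosynthase inactivation and complementation before building the production strain.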